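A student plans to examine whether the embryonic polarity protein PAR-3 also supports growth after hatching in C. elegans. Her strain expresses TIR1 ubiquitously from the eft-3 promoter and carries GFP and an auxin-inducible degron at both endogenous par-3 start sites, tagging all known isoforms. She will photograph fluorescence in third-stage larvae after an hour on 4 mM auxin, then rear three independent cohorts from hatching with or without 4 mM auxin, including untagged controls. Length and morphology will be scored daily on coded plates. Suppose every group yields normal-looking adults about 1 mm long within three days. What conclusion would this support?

Adding auxin at hatching leaves PAR-3 available for its essential embryonic work and targets it only during the period of interest. The tagged animals without auxin test for effects of the tag, while the untagged animals on auxin test for effects of the compound. Reaching about 1 mm in three days is normal development, and agreement across three cohorts scored blind makes an overlooked major defect unlikely.

The main question with any negative depletion result is whether the protein was removed. Here all known isoforms carry the degron, TIR1 is expressed throughout the soma, and 4 mM auxin is a high dose that usually acts within an hour or so, a small fraction of the growth period. Because GFP is attached to PAR-3 itself, her photographs check the loss directly. They sample third-stage larvae, but the promoter is also active in younger ones, and exposure is continuous. A trace below detection could remain, although it would have to support entirely normal growth to conceal a requirement.

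Length and outward appearance say little about fertility or fine epithelial organisation, so the claim should stay with what she measured. With the expected loss of fluorescence in her images, the result supports the conclusion that PAR-3, although essential in the embryo, can be depleted after hatching without impairing larval growth or gross development to adulthood under these conditions.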